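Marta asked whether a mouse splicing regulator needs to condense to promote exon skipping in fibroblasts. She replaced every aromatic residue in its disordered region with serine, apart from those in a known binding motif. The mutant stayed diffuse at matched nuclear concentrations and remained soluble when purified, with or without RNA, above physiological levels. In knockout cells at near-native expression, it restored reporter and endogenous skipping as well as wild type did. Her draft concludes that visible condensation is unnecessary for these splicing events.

Marta's conclusion stands. Replacing all aromatics misleads when the mutant loses function, because some may have a separate job. TDP43, for example, uses two tryptophans outside its helix for efficient skipping, so it takes the narrower phenylalanine-to-serine change to remove condensation while keeping most activity. Marta's mutant rescues fully, which leaves no defect to misattribute. Splitting the substitutions by residue type would not alter her answer. One noncondensing variant that works is enough to support her claim about visible condensation in these cells, and she can submit it as written.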